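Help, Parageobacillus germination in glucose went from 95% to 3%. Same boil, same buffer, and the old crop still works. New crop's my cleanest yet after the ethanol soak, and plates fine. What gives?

The ethanol soak followed by the boil is my main suspect, assuming the old crop wasn't soaked. Either alone activates Parageobacillus spores, but ethanol then heat can all but abolish germination in glucose, even with washes between. Ethanol may sensitize germination proteins or the inner membrane to heat, though that's unproven. The old crop clears your buffer and glucose, and normal plating shows that the new spores are alive.

Wash an unboiled aliquot four or five times in cold sterile water, since ethanol carryover can also inhibit germination, then retest with and without the boil. Strains and boil times differ, so confirm with old crop split four ways: untreated, soaked, boiled, and soaked then boiled, washing after each soak. Run each in buffer, glucose and rich broth, and count phase-dark spores. If each treatment works alone and the pair fails, use the new crop unboiled and stick to one activation from now on.

If the new crop fails unboiled too and the old one shrugs off both treatments, it probably needs different activation or some ageing, as fresh spores can respond differently from stored ones. Try half and double your usual boil, and retest after a week or two in water at 4°C. Also check for changes in sporulation medium, temperature or harvest day.

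Failing that, make another crop using only cold water washes and your usual boil, adding a Histodenz spin if it needs to be cleaner. Save what you can of the old crop, as it's your best control.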